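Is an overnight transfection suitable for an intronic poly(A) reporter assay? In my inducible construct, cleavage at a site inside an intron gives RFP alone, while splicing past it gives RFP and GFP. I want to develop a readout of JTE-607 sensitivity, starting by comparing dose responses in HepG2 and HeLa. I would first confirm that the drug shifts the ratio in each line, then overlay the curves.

For overlaying those curves, integrate the reporter. HepG2 responds more strongly to JTE-607 than HeLa, and that is plain with an integrated intronic reporter but much reduced with a transient one. Tandem reporters behave the same way, for reasons that are still unclear. Your preliminary check would miss this, because a transient reporter can show inhibition in each line while understating how much the lines differ.

One workable route is to move the cassette into a piggyBac vector with rtTA and hygromycin resistance and co-transfect it with transposase. Start 400 µg/mL hygromycin B the next day and select for at least 4 days beside a no-transposase control. Make independent pools, including pools of a construct lacking the intronic site.

Add 2 µg/mL doxycycline with 0, 0.1, 1 or 10 µM JTE-607. After 24 hours, measure log2(RFP/GFP) in live double-positive cells and compare each line's fall from its untreated value. Check the direction against endogenous isoforms in treated cells, without assuming equal effect sizes. Build your sensitivity readout on the integrated pools.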